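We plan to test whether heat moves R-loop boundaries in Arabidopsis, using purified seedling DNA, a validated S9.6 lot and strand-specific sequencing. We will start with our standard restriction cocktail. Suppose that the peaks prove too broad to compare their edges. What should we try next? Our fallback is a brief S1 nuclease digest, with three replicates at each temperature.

Many would blame the antibody, but your lot is validated. Look instead at what creates the edges. When cleavage marks a feature's limits, changing the enzyme helps only if the new one cuts at those limits and leaves the interior alone. Otherwise you exchange one artificial edge for another.

Restriction sites would pin your edges in place and hide movement. S1 can misplace boundaries and, after overnight digestion, gives weaker, less faithful strand-specific maps, so you could still miss or mislocate a heat response. It may cut into hybrids, though that is not established. Brevity is no assurance, since a high dose misplaces a synthetic junction within ten minutes.

Make mung bean nuclease your next step. It digests the displaced strand and cuts the junction, yet hybrids remain recoverable overnight. Give equal DNA loads from both temperatures 5 U of TaKaRa enzyme in 100 µl overnight at 37 °C. Extract with phenol-chloroform, sonicate to about 250 bp and immunoprecipitate, then compare read-start pileups between treatments.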